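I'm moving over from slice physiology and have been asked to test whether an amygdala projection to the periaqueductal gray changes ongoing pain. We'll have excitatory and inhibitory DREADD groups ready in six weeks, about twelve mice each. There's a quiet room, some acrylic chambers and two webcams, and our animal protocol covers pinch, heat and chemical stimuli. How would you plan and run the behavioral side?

I'd make formalin licking the primary readout, since it captures ongoing pain.

- Add fluorophore-only controls now, and practice injections and scoring while expression develops.
- Habituate mice for 30 minutes on three days. Film from the side and below.
- Give everyone CNO (1 to 3 mg/kg ip), then 20 µl of 1 to 2% formalin into one hindpaw 30 minutes later. Pilot for submaximal licking so either direction shows.
- Test each mouse once, balancing groups across days. Score blind, separating 0 to 5 from 15 to 45 minutes.

A week earlier, check locomotion and freezing under CNO, because this pathway can cause immobility that mimics analgesia. Run hot plate and pinch then too, as repeatable alternatives. For pinch, time shaking and licking during a 60 second clip and for five minutes afterward, when sensitized mice may keep licking. Shaking probably displaces licking, so licking alone can make heightened pain look like analgesia.

Verify expression afterward, and use local PAG infusion if labeling isn't projection specific.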